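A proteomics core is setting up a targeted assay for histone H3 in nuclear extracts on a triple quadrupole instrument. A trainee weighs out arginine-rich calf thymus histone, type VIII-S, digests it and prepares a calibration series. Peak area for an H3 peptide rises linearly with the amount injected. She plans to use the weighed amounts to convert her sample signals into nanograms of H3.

1. Does linearity validate this calibrant?

No. Histones co-purify, so expect mainly H4 and H2 variants. If H3's mass fraction is f, her results will be inflated by 1/f despite the straight line.

2. What should she use instead?

She should calibrate with recombinant or individually purified H3, and record the powder by mass and lot as mixed core histones.

3. How can she establish its contents?

Published evidence is sparse, so she should profile her lot by LC-MS/MS, then confirm by gel or immunoblot against pure standards, since short H3 peptides can escape detection.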